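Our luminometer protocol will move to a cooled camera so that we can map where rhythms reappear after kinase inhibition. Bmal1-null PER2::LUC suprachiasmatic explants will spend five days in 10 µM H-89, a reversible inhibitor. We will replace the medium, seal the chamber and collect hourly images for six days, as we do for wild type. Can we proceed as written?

The imaging window assumes that function returns as soon as an inhibitor is withdrawn. Reversibility describes a drug's binding, however, and cannot promise that a compromised network will start up again. Your camera could therefore record six arrhythmic days, and you might conclude that no region recovers.

In dish recordings, these mutants generally need a second medium change after prolonged H-89, although wild types need just one. The reason is unknown. I would suspect the same in your chamber, though single cells might reveal something that whole-slice traces miss.

Pilot it with a chamber that you can reopen. Keep the six days, replace the medium again, and image for at least another week. Look for repeated peaks after each change, and book the full experiment to cover whichever change restarts them.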